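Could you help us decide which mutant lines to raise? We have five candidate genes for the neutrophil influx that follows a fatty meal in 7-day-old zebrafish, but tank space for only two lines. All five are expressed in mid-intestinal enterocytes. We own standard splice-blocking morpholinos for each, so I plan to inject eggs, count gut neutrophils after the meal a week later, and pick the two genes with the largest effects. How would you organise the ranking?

Change the delivery first. Injected oligos will be mostly spent after a week, so your ranking could reflect noise or early developmental damage.

1. At 6 days, transfer larvae into fish water containing 20 µM morpholino, with one group per gene and control-oligo siblings. Wait 24 hours, then feed without removing the oligo. Allow about 48 hours of exposure for stable proteins. Your existing stocks need no carrier or gavage, because pinocytic mid-intestinal enterocytes absorb them and enough avoids endosomal trapping to work.
2. Count neutrophils at that segment, the only place you can expect knockdown. Check intake and transit with fluorescent microspheres in the food.
3. Measure each knockdown, as the approach has been tried on few genes. Using fluorescein-tagged oligos, sort positive cells from 50–100 pooled intestines and run quantitative RT-PCR against tagged-control cells.
4. Retest promising genes with an independent oligo and a dose series.

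Give the tanks to the two genes with the strongest reproducible, dose-dependent effects. Keep the negatives listed as unresolved, since knockdown is partial and leftover protein may sustain the response.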